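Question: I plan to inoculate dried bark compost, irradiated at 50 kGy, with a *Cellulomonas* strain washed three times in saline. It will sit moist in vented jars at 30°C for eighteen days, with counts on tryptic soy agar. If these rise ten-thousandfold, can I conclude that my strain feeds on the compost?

Best answer: Most people would ask about carried-over broth, but three washes leave too little to support that rise.

I'd look instead at your reliance on a killing step whose completeness goes untested. Whatever escapes such a step gets credited to the thing under study. In retina, responses that persist under receptor blockers can be mistaken for a separate light sensor, when the block is probably just partial. Your equivalent would be native microbes multiplying for eighteen days, which could produce the rise even if your strain never divided.

Dried soil can retain living *Deinococcus* at doses like yours. For compost that's grounds to check, and meanwhile your total is only an upper bound. Incubate matched uninoculated jars, plate them at every sampling, and keep plates a week or longer. Identify colony types by strain-specific PCR. If controls grow, autoclave the moist compost, retest and repeat. If they stay blank and the colonies are yours, attribute the rise to your strain.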